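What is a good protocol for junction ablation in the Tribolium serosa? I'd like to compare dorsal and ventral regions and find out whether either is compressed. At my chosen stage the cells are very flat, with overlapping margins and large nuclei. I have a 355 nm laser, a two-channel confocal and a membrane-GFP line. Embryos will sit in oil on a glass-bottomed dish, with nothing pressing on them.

Best answer: People usually ask first about squashing the embryo, but your mount puts no load on it. What needs thought is that the tissue may be scarcely thicker than the zone you'll damage. When a tool is coarse relative to the spacing of the parts, it can disturb several at once, and watching one part won't tell you which caused the response.

A membrane label shows your target but doesn't directly show nuclear damage. In the similarly flat Drosophila amnioserosa, nuclei often underlie junctions, and hitting them is associated with outward movement where cuts normally move inward. That is a correlation from one tissue, with no known mechanism, so for your beetle it's only a suspicion. If it holds, a compressed region could seem partly tensed, particularly where nuclei are crowded.

Introduce a red nuclear marker and test this before comparing regions. Make pilot cuts to gauge the damaged zone, and use stacks to see whether nuclei fall inside it. If they do, deliberately cut some junctions over nuclei and others well clear, within one region. Reimage the nuclei, score hits blind to movement, and tabulate them against direction. If the problem applies, outward movement should be more common with hits. For the main comparison, check a fresh stack before each shot, avoid all nuclei, and interpret outward movement as tension only when they remain intact.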